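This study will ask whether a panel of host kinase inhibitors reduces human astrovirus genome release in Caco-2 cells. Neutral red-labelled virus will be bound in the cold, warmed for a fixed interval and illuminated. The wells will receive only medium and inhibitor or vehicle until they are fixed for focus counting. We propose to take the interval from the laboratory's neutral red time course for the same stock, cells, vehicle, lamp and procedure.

The usual approach is to reuse an existing half-time, which can fail when that time comes from a different readout. In Caco-2 cells, at least one human astrovirus escapes neutralizing antibody later than it releases its genome as measured with neutral red, and takes about twice as long to escape one serum as one monoclonal. An interval carried from genome release to an antibody assay, or between antibodies, can therefore fall well short of half-escape. Such an assay needs its own curve.

Here, no neutralizing antibody is added. Light ends the interval in both the existing time course and the planned experiment, and the materials and handling match. Antibody used to stain fixed cells cannot affect entry. The existing curve is already this assay's own curve, so the analysis will proceed as follows.

1. We will read from that curve the time at which half the infectious virus has become resistant to light.
2. For each inhibitor and for vehicle, we will prepare replicate wells on matched plates, one to be illuminated and one to stay dark.
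3. Working under a safelight, we will bind virus in the cold, wash away unbound virus and add warm medium. An extra vehicle set will be illuminated before warming as the routine background control.
4. At the chosen time, we will illuminate the test plate. Both plates will then complete the standard incubation before fixation and staining.
5. For each condition, we will divide illuminated foci by dark foci to obtain the light-resistant fraction.
6. We will compare each inhibitor's fraction with that of vehicle from the same run, and summarize the ratios across independent runs with confidence intervals. Dark counts and cell viability will be reported alongside them.

We will use the existing neutral red half-time as proposed, without a new pilot.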